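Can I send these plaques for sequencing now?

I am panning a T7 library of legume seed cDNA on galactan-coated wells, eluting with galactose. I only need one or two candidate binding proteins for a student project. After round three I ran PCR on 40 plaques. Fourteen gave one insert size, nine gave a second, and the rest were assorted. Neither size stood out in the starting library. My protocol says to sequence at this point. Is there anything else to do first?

Go ahead and sequence. Three rounds fall short when a binder starts very rare: glycan panning may enrich only about 15-fold per round, so a clone at one in 10⁸ needs six or more to reach 10%. In that case your plaques would show no convincing repeats.

You already have two sizes that each make up over a fifth of the sample, and you only want a couple of candidates. Sequence several plaques of each size to confirm that they match, then check binding with purified protein.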